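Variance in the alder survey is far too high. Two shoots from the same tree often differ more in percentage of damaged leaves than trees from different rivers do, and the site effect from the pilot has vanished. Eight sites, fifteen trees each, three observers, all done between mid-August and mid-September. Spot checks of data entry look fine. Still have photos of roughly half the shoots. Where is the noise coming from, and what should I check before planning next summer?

My best bet is that each shoot has too few leaves for a stable percentage. With eight leaves and 25% true damage, chance alone gives a standard deviation of 15 percentage points. I'd check these in order:

1. Test for counting noise by simulating binomial counts from your leaf totals and each tree's mean. If the scatter matches yours, pool more leaves, around 60 to 100 per tree.
2. Sort the photos by shoot type. Basal sprouts, epicormic growth and crown twigs differ in leaf age and exposure. If mismatched pairs disagree most, standardise type and height.
3. Look for leaf scars and plot damage against date. Alder sheds leaves in summer while adding clean ones, so late visits can look healthier. If so, survey within two weeks and record missing leaves.
4. Have all three observers score the same 30 photos blind. Disagreement could hide site differences, though it won't explain scatter within trees scored by one person. Agree a damage threshold and share every site.

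Then refit the counts with a beta-binomial mixed model including site and tree, plus observer and date if separable from site. If sites still look alike, the pilot may have overstated the effect. Before the main survey, try ten shoots on each of six trees to settle how many you need.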